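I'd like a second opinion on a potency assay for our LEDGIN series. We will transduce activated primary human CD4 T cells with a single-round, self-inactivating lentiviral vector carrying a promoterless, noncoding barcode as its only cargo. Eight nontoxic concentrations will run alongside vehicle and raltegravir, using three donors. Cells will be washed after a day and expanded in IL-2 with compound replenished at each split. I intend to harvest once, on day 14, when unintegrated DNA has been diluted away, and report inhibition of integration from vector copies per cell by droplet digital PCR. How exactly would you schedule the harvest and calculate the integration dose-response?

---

A late copy number measurement represents integration only if unintegrated DNA has disappeared and integrated copies have not been selectively gained or lost. Activated T cells expanding in IL-2 should dilute episomes and carried-over plasmid substantially in two weeks. Integrase inhibition increases circular forms, but the raltegravir arm will show the remaining floor. Continued dosing also prevents delayed integration after drug withdrawal.

LEDGINs redirect residual integration and can make the resulting proviruses less transcriptionally active. That would distort a fluorescent readout, or change cell survival if the vector expressed something toxic. Here the cargo expresses nothing, the LTRs are self-inactivating and the readout is DNA, so I expect little selection. Insertion-driven clonal growth should be minor in a polyclonal culture over this period. LEDGINs also disrupt virion maturation, often more potently, but treating only target cells appropriately isolates the integration effect being asked about.

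I am therefore fairly confident in the single day 14 harvest. I would have compound present from transduction on day 0, wash on day 1, and split every two or three days with fresh compound and IL-2, keeping the cells proliferating. On day 14, I would harvest all arms for each donor together, extract genomic DNA and run duplex droplet PCR for the vector and a reference gene present at two copies per cell.

Copies per cell equal twice the Poisson-corrected vector concentration divided by the reference concentration, assuming one amplicon per provirus. Percent inhibition is 100 times one minus the ratio of treated to vehicle copies, calculated within each donor. Fully suppressive raltegravir shows the practical maximum alongside it. I would fit a four-parameter logistic curve against log concentration for each donor and report the geometric mean of the three IC50 values, with their range, as potency against integration. The plan can proceed as intended.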